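A zebrafish embryologist would naturally take paired patches of cxcr4b staining for the developing habenulae, two small brain structures. At 28 hours, I read, they are mostly pineal neurons, so a mutant lacking habenular progenitors can pass as normal.

Similarly, mouse geneticists use Cdh5-CreERT2 to delete genes in vessel lining, but in skin it also acts in nerve sheaths, so vessels may get credit for the sheaths' work. Both labels cover more cells than their reputations suggest.

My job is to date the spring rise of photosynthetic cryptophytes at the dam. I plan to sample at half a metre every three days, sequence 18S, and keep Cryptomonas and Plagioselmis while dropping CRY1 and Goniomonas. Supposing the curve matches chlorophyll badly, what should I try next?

I would also be letting one label define a population, and any unrecognised bearer would join my total. Cryptophytes lacking chloroplasts probably sit under those genus names, although that placement is only inferred. Like the pineal patches, they could supply a signal when my cells are nearly absent, and I would date the rise too early.

Dropping CRY1 and Goniomonas doesn't make reads photosynthetic, so the curve must come from cells whose plastids I have seen. That means preserving water from the first trip onward. I'll count chloroplast-bearing cryptophytes in settled Lugol's samples, and score fixed cells labelled with the CryptoB probe for chloroplast autofluorescence. Then I'll date the rise from plastidic cells per millilitre, plotting reads separately.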